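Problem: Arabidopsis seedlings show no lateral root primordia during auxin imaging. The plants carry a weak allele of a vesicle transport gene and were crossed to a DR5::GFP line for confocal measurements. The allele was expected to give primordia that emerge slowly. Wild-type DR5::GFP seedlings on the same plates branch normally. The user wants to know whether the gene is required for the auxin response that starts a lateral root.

Compare mutant siblings with and without DR5::GFP before concluding that initiation fails. Grow them beside both corresponding wild types, then count and stage primordia in cleared roots without using fluorescence. Normal branching in the marker line is insufficient, because an insertion or linked variant can be harmless alone yet worsen a weak allele.

If only carriers lack primordia, treat the reporter chromosome as a modifier. Describe the defect and measure endogenous auxin-responsive transcripts in noncarriers. Keep using GFP if both mutant groups are equally affected and the defect has room to worsen.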